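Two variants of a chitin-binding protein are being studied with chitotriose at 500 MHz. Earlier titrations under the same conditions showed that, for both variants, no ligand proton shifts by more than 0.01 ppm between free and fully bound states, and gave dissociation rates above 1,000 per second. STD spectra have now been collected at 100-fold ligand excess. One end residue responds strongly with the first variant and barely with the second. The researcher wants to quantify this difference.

Saturation received during binding lowers a proton's intensity from I_off to I_on. Dividing the loss by the starting intensity gives STD = (I_off − I_on)/I_off, which requires an observable line.

Binding also switches the proton between two frequencies. In fast exchange, this adds a linewidth of roughly pΔω²/(πk), where p is the bound ligand fraction, Δω is the shift in radians per second, and k is the exchange rate. Large shifts can therefore erase a contacting residue's signal. Such selective broadening would indicate involvement and require a qualitative reading in place of percentages.

Here, 0.01 ppm corresponds to 5 Hz, so Δω is at most about 31 radians per second. With one site per protein, p is at most 0.01. Taking k as 1,000 per second gives only about 0.003 Hz of added width, far too little to hide anything.

The routine overlay of free-ligand and off-resonance spectra should thus show no selective broadening. Calculate the ratios as usual, preferably taking initial build-up slopes, and divide by each variant's largest value to obtain comparable percentage maps. The end residue's weak response can be read as less contact with the second variant.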